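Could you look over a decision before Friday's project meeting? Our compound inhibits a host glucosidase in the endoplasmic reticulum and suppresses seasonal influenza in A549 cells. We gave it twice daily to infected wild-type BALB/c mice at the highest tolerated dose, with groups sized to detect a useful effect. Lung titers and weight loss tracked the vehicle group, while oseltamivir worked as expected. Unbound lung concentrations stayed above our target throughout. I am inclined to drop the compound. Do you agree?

Yes, drop it for this indication. I would hesitate if the animals lacked interferon receptors, because a drug aimed at the host can need interferon even when its mechanism seems unrelated. You would then compare it in primary cells from that strain and from normal mice before deciding. But your BALB/c mice have working interferon receptors, so that comparison has nothing to resolve. Exposure was adequate, and oseltamivir showed that the experiment could detect protection. Report the titer difference with its confidence interval and recommend stopping on Friday.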